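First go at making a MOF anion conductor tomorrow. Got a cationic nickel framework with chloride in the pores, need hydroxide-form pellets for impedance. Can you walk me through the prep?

I'd exchange the chloride with dilute hydroxide, wash thoroughly and press the powder while slightly damp, keeping CO2 out throughout because it quickly converts hydroxide to less conductive carbonate and bicarbonate. Test 10 to 20 mg first by soaking it in the base and checking the powder pattern, both for surviving framework peaks and for new nickel hydroxide ones. Nickel pyrazolates often survive, whereas many carboxylates turn into nickel hydroxide.

1. Boil deionized water and cool it under nitrogen, then make fresh 0.1 M KOH. Work in a nitrogen glove bag with plastic tubes, gloves and eye protection, and avoid breathing the nickel dust.
2. Suspend about 300 mg of MOF in 30 mL and shake gently at room temperature for one to two hours. Centrifuge capped and repeat with fresh base three times.
3. Acidify a little of the last supernatant with nitric acid and add silver nitrate. If it clouds, keep exchanging. Confirm chloride loss from the solid by EDS later.
4. Wash with degassed water until the washings approach the conductivity of the water itself, usually five or six times. Leftover KOH is the classic cause of falsely high conductivity.
5. Dry briefly under nitrogen without heating, and recheck the powder pattern.
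6. Press 30 to 50 mg in a 6 mm die at about 0.3 tonnes for two minutes, aiming for a thickness near 1 mm. Clamp it between stainless steel or gold electrodes in a sealed cell.
7. Equilibrate under nitrogen at about 95% relative humidity until the resistance settles, often overnight. Scan from 1 MHz to 1 Hz at 10 to 50 mV. Conductivity is thickness divided by the product of resistance and area.

If the framework fails the base test, try 0.01 M KOH with shorter soaks, or tetrabutylammonium hydroxide in methanol followed by quick water washes. Failing those, 1 M aqueous ammonia keeps hydroxide low while replenishing it (three 24 hour soaks, 1 mL per mg each). It doesn't work reliably everywhere and can leach nickel, so check a small portion for blue supernatant, chloride loss and an intact pattern. If pellets crumble, add a few percent PTFE. Press a chloride-form pellet too, as it gives you both a practice run and a baseline.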